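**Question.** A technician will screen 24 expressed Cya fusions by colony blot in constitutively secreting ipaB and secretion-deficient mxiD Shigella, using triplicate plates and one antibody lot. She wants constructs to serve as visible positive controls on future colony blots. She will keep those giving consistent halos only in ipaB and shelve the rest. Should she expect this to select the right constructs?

**Model answer.** Leakage might seem a threat, but release unrelated to type III secretion should also show in mxiD, and she excludes those constructs.

She is discarding candidates because a screen shows nothing, which misleads whenever an undetected property is taken to be absent. Indeed, for unknown reasons, many halo-negative fusions are secreted in liquid culture. Anyone cataloguing secretion signals would have to retest them all that way, judging the supernatant band against expression.

Her goal, however, is the halo itself. Some shelved fusions may well be secreted, but a construct that is invisible on a colony blot is useless as a positive control for one. No liquid result could change her choice.

She should expect the right selection, and can run the plates as planned, keeping the constructs with the clearest reproducible ipaB-only halos.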